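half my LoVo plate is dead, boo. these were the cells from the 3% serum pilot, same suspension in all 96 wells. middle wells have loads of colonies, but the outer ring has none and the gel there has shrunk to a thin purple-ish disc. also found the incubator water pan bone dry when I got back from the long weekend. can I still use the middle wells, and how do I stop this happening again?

Yes, you can probably use the middle wells as pilot data. The dry pan almost certainly let the outer ring evaporate, concentrating the salts and killing the cells. Purple means the gel went alkaline, so check the CO2 too, but the healthy centre argues against 3% serum being the problem.

Drop the outer ring, then compare gel height, colour and colony counts in the next ring with the centre. If they match, keep all 60 wells. If not, use the central 32. Image them now, and repeat before settling on 3%, since even those may have dried a little.

For the next plate:

- Fill the pan with sterile water weekly and before any long weekend.
- Seed only the inner 60 wells and put 200 µL of sterile PBS in the outer 36.
- Keep 50 to 100 µL of medium over each gel and refresh it twice a week, including just before you go away.
- Stand the plate in a loosely lidded box with a dish of sterile water, away from the door and fan. Don't seal it, as it needs gas exchange.

The PBS wells double as an early warning, because their level drops first. If they still dry quickly with a full pan, check the door seal or move to another incubator.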